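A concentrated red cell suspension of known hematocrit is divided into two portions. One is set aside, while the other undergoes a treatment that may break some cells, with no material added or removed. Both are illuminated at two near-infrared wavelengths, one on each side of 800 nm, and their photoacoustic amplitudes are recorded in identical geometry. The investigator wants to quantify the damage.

The untreated portion supplies the essential baseline. Write each amplitude, normalized for fluence and gain, as Pi = εHb(λi)·a + εHbO2(λi)·b, and solve for T = a + b. Conservation of hemoglobin suggests that T should equal the untreated value T0. Empirically, however, lysing a fraction f gives T ≈ T0·(1 − f), possibly because scattering decreases. Rearranging yields f ≈ 1 − T/T0, and starting hematocrit H0 becomes an intact hematocrit of H0·T/T0. This proportionality is approximate and lightly tested, so correct it against matched blood and lysate mixtures spanning 0–30% lysis.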